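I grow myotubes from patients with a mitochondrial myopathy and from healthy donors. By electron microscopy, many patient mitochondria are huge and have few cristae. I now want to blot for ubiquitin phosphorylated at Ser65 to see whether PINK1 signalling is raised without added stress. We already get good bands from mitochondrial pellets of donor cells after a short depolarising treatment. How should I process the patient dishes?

This signal arises when PINK1 accumulates on failing mitochondria and phosphorylates nearby ubiquitin. After brief stress, marked organelles may still pellet normally. After chronic damage, they may be large enough to sink with nuclei or fragile enough to shatter. Flies illustrate the risk: fractions capture paraquat-induced signal but largely miss the standing accumulation in parkin mutants. The mechanism is unsettled and your cells may differ, but your depolarised control cannot validate recovery from patients.

Make whole-cell lysate your primary measurement. Scrape equally differentiated cultures into cold RIPA containing protease and phosphatase inhibitors, extract for 10 minutes on ice, and only afterwards spin out insoluble material. Load about 30 µg, using total-protein staining for normalisation and USP2 treatment to verify the bands.

Fractionate spare patient and donor dishes if you need more sensitivity. Run all fractions, waste included, next to their starting lysates, and reject enrichment if the patient excess shrinks or turns up in discarded material. Also immunostain fixed myotubes, which shows whether the huge mitochondria carry the mark without relying on extraction.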